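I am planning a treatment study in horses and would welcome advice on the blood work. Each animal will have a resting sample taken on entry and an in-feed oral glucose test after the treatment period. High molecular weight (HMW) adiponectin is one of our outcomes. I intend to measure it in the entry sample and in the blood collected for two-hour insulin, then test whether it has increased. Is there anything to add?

Add a draw immediately before the glucose meal, and measure HMW adiponectin in that. The test alone can increase this fraction by about a fifth to a half within two hours, despite stable total adiponectin, so your schedule could make an ineffective treatment look beneficial.

At both visits, withhold hay and concentrates for at least three hours before taking the adiponectin sample. Compare only those resting values, and keep the two-hour blood for insulin and glucose. Horses vary too much in their response for you to correct post-test values afterwards.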